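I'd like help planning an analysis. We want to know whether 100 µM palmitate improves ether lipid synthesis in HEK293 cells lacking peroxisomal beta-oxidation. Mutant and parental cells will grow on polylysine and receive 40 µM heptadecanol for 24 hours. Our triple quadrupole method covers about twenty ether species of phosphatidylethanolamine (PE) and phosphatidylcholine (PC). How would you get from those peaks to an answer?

You have two chemical families and want a single verdict, which makes it tempting to collapse them. But a composite is faithful only when its ingredients move in step. Otherwise it drags a specific effect toward zero. Microbiologists following growth by heat output can miss toxicity this way, because opposite shifts in maximal rate and apparent nutrient affinity disappear into one growth rate.

For you, PC could mask PE. In HeLa cells with this defect, palmitate rescues ether PE labeling almost completely while ether PC remains unchanged, and in wild type it lowers ether PC labeling markedly. A total could therefore make you dismiss a strong recovery as marginal. The evidence covers just one cell type, dose and time, so treat this as a suspicion in HEK293.

Settle it by plotting each class separately for both genotypes, with and without palmitate. Start with PE(O-39:7) for rescue and PC(O-37:4) as the secondary marker. Confirm that they are abundant and accumulate with labeling time, or else choose among O-37:4, O-37:5, O-39:6 and O-39:7 within each class. Normalize to class standards and protein, subtract samples without heptadecanol, and judge rescue from the mutant's own PE increase, set against both parental conditions.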